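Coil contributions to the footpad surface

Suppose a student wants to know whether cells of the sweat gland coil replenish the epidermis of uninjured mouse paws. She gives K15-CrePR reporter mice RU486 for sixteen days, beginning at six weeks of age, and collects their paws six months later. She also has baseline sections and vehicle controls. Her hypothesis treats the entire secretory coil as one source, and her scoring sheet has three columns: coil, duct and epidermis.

Adult induction of this driver marks myoepithelial as well as luminal cells, apparently because K15 loses selectivity with age. A claim about luminal descendants therefore calls for dosing on postnatal days 5–9. This student's source is the entire coil, however, so both layers belong in her starting population and her schedule is appropriate. Labeling patterns vary between laboratories, so she should confirm that baseline label is confined to the coil. She can then score the three compartments against vehicle controls as planned and report the result for the coil as a whole.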